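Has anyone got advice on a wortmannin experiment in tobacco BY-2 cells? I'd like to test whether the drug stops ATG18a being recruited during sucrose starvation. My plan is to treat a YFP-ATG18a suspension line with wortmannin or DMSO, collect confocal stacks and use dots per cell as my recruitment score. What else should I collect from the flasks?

Collect cells for membrane fractionation at the moment you image. In starved Arabidopsis roots, a different inhibitor, phenylarsine oxide, removes most tagged ATG18a dots while leaving a pool in the membrane pellet. That doesn't predict your result, but it makes the score worth checking.

Clear the extracts twice for 15 minutes at 1,600 × g, then spin for 20 minutes at 137,000 × g. Compare ATG18a in extract, supernatant and pellet, using membrane and soluble markers that work in tobacco. Also test ATG8 lipidation on a 13% gel with 6 M urea, verifying the band with a lipidation-deficient control.

Include sucrose-fed flasks with and without drug, and add 1% Triton X-100 to half of every extract before the fast spin. Retained ATG18a indicates membrane association if it depends on starvation and dissolves along with your membrane marker.

If dots and pellet signal both drop with total ATG18a steady, write "impaired recruitment or retention". If only the dots drop, give all three results and don't name a step.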